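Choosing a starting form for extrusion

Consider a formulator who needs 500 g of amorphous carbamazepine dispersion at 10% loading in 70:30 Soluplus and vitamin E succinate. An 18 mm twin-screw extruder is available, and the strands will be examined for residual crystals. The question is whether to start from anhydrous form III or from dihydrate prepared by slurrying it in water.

The choice of solid must be made together with the choice of feed point. Kneaded intensively into an existing melt, the dihydrate becomes amorphous in roughly a minute at 60 °C. Form III, introduced identically, retains trace crystals at 140 °C. Working experience, though no matched comparison, indicates that the customary single powder blend erases this difference. One possible reason is that dehydration briefly disorders the drug, which then recrystallizes before the polymer can flow around it.

The carrier is therefore melted first, at 140 °C across two kneading elements. A second feeder delivers the dihydrate downstream, at 10% by dry weight, for a total throughput of 6 g/min at 200 rpm. A 90° kneading element belongs directly after this port, beside a large-pitch conveying element, because gentler mixing leaves small crystals. The port, subsequent zones and die are held at 60 °C, which demands about seven times the torque of running at 140 °C.

Examine the product by polarized light microscopy, since diffraction misses sparse crystals, and assay for degradation. Provided the drive can carry the load, choose the dihydrate and feed it into the melt.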